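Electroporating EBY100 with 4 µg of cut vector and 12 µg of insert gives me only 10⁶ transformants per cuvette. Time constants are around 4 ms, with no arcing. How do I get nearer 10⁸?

My best bet is the condition of the cells. Your DNA amounts and time constant fit the standard Benatuil protocol, but a normal pulse says little about competence. I'd check these in order.

1. Harvest actively growing cells. Dilute a fresh overnight culture to OD600 0.3 in 100 mL YPD and grow at 30°C to about 1.6, usually five to six hours. Start again if it lags or overshoots substantially.

2. Condition and concentrate them. Wash twice in cold water and once in cold 1 M sorbitol with 1 mM CaCl₂. Shake for 30 minutes at 30°C in 20 mL of 0.1 M lithium acetate with fresh 10 mM DTT. Wash again in cold sorbitol/calcium and resuspend to about 1 mL total. Use 400 µL per cuvette promptly.

3. Check the pulse and recovery. Use a chilled 2 mm cuvette at 2.5 kV, 25 µF and 200 Ω. Immediately transfer into 8 mL of 1:1 YPD and 1 M sorbitol for an hour at 30°C, then plate dilutions on SD-CAA and count after three days.

4. Confirm that the DNA can recombine. Each insert end needs about 40 to 50 bp matching the vector as actually cut. Avoid UV during gel extraction, check concentrations on a gel or by fluorescence, and keep the desalted DNA under about 20 µL.

To find the fault in one experiment, split a batch of cells between 1 µg of intact plasmid, cut vector alone, and vector plus insert. Plate on YPD before and after pulsing too. Survival of only a few percent points to the pulse or handling. Good survival with poor plasmid transformation points to competence or the selective plates. If plasmid works well but insert adds little over cut vector alone, suspect the overlaps or damaged DNA.

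If you plateau at 10⁷ to 3 × 10⁷, pool four to ten cuvettes, scaling the culture to about 50 mL for each.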